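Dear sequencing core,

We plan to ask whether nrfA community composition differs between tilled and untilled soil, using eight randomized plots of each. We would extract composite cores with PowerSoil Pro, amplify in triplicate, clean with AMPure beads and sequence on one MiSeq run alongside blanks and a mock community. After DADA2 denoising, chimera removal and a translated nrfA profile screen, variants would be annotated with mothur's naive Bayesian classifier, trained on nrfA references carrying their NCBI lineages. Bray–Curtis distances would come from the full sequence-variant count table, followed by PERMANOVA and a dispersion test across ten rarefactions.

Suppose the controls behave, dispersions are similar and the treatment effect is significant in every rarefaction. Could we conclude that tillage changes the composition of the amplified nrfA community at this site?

Following an nrfA molecule from soil to distance matrix shows which steps could create a false difference. Once a core is taken, its cells encounter oxygen and changing moisture, and their transcription can shift within minutes. The measurement here is DNA, however, whose relative abundances change much more slowly, so ordinary sample handling is unlikely to manufacture a treatment effect. Some templates will come from dormant or dead cells, but the conclusion concerns the amplified gene pool and makes no claim about activity.

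During extraction and PCR, some cells resist lysis and some templates match the degenerate primers poorly. These biases shape which community is seen, yet the same procedure applies to both treatments, and the wording already limits the claim to what amplifies. Soil inhibitors could differ with tillage, although the extraction chemistry is designed to remove them. Denoising, chimera removal and the translated profile screen address spurious and off-target sequences, while the blanks and mock community argue against contamination or gross distortion.

The classifier looks more troublesome, because nrfA can move between lineages and reference coverage of soil organisms is incomplete. Some variants may consequently receive wrong names or none. Those names never enter the test, though. Bray–Curtis distances come from the full variant count table, so a mislabeled sequence contributes exactly as it would if correctly labeled. Annotation errors would matter only for a further claim about which taxa responded.

Randomized plots provide the proper units for a causal comparison, and a single run avoids differences between sequencing runs. Similar dispersions make unequal spread an unlikely explanation for the PERMANOVA result. Agreement across rarefactions shows that the result does not depend on one subsample, though it adds no independent replication.

Go ahead as planned. With the stated results, the risk of an artifact is low, and you could conclude with good confidence that tillage changes the composition of the amplified nrfA community at this site.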